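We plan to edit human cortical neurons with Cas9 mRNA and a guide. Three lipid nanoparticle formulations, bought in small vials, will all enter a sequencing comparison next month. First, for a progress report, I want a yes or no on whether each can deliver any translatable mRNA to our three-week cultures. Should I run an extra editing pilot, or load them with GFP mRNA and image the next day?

GFP would be standing in for your eventual cargo, and a carrier's performance with one load needn't hold for another. In neurons, the brightest formulation can edit less than half as well as a much dimmer one. Your three may well change places too.

That does harm only when the order of brightness decides which candidates survive. Your report needs no order, and all three will be sequenced regardless. Green neurons show that a particle delivers translatable mRNA, wherever it later ranks for editing, so a two-week pilot would add nothing to this answer.

Use GFP, image beside untreated wells as usual, and report yes or no for each. The choice among them, dim ones included, will rest where you have already put it, on next month's editing comparison.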